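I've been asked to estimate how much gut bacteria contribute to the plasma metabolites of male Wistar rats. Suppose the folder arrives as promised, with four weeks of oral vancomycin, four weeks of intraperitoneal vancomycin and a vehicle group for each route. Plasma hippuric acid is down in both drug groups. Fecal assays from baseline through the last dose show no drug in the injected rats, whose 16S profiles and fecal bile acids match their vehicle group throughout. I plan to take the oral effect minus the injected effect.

When would that subtraction mislead me? Repeated intraperitoneal vancomycin lowers hippuric acid and secondary bile acids in male rats, and if that response were bacterial, I would be removing part of the effect I want. It matters whenever nobody knows what happened in the injected animals' guts.

Here, though, their feces stayed free of drug to the end, and both bacterial readouts tracked the controls. That supports using these rats as my systemic baseline. I'll contrast each drug group with its own vehicle on the log scale, then subtract the injected effect from the oral effect as planned.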